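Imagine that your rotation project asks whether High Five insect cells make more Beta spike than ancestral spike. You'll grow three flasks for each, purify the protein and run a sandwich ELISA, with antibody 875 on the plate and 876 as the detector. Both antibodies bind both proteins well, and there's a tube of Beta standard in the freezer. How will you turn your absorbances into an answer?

Give each variant its own standard, and measure that standard by something other than this ELISA. Take intact, purified ancestral and Beta spike, prepared the way your samples will be, and get their concentrations from A280.

Why isn't the freezer tube enough? Because in this sandwich, four nanograms of ancestral spike look like about one nanogram of Beta. Yes, each antibody binds both proteins well by itself. The pair misreads them all the same. You could spend your whole rotation explaining an expression difference that the cells never produced.

And would your plate look wrong? No. Multiply every concentration by a quarter, and replicates still agree, dilutions stay linear and curves stay parallel.

So put both standards on one plate, in duplicate dilution series. Add another known preparation of each to confirm recovery. Read your three ancestral samples from the ancestral curve and your three Beta samples from the Beta curve. If the yields now differ by more than flask-to-flask variation explains, start investigating why. If they don't, report that you found no clear difference.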